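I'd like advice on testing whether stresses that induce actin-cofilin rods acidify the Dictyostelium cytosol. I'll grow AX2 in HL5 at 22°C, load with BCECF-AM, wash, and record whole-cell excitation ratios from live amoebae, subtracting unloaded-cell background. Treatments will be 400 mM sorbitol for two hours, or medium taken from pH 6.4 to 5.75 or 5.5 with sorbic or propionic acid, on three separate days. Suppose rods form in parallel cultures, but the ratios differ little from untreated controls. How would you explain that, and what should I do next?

Most likely the dye isn't reporting cytosolic pH, so don't conclude that rods form without acidification. Image the loaded cells, then repeat with cytosolic ratiometric pHluorin or electroporated BCECF-dextran, calibrated in pH-clamped cells.

Dictyostelium loads AM esters poorly and tends to expel the dye or sequester it in vesicles. A whole-cell ratio can then mostly reflect those compartments, which subtracting unloaded-cell background won't correct. Your weak acids are the giveaway. With pKa values near 4.8, roughly a tenth to a fifth is uncharged at your treatment pH, so millimolar doses should enter and acidify the cytosol within minutes. Require a clear response to propionate before interpreting the sorbitol result.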